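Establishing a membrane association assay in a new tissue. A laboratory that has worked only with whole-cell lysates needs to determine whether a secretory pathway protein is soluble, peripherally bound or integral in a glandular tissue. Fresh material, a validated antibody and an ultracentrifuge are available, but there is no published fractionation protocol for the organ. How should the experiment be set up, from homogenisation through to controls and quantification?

Prepare a total membrane fraction, then compare salt, carbonate and detergent extraction of equal aliquots. Soluble secretory proteins pellet inside intact vesicles, so sedimentation alone does not demonstrate binding.

Mince about 0.5 g of fresh tissue in 5 ml of cold 250 mM sucrose, 10 mM HEPES at pH 7.4 and 1 mM EDTA with protease inhibitors. Homogenise with roughly ten strokes of a glass and Teflon homogeniser, using a brief blade homogenisation first if the gland is fibrous. Spin at 800 g for 10 minutes, remove any fat, and spin the supernatant at 100,000 g for an hour. Blot every fraction initially, because dense granules can sediment with nuclei.

Resuspend the membranes and dilute 100 µg aliquots at least tenfold into buffer alone, 1 M KCl, fresh 100 mM sodium carbonate at about pH 11.5, or 1% Triton X-100 with 150 mM NaCl. Include about 0.05% saponin with and without KCl, since salt cannot otherwise reach the lumen. After 30 minutes on ice, repeat the high-speed spin. Rinse the pellets, precipitate the supernatants with TCA, and dissolve both in equal volumes.

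A soluble luminal protein is released by permeabilisation, a peripheral protein additionally needs salt or carbonate, and an integral protein needs solubilising detergent. Use calnexin as the integral control, GM130 as the peripheral control and PDI as the luminal control, titrating saponin until PDI is released while calnexin stays. Also follow an abundant secretory product to measure content carryover, since carbonate can leave some contents behind and mimic binding.

Run three independent preparations, loading equivalent proportions of input, supernatant and pellet within the linear detection range. Report pellet signal as a percentage of pellet plus supernatant, aiming for 80 to 120% recovery. Heat samples at 70°C or below, as boiling can aggregate membrane proteins.

If extraction is partial, flotation through sucrose separates membrane-bound protein from free aggregates, while Triton X-114 partitioning independently tests hydrophobicity. Leftover contents can float too, so if PDI or the secretory product persists, first try dispersing them with 0.1% saponin in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20. This buffer suits casein-filled mammary organelles, so check in your gland that the contents clear while calnexin stays.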